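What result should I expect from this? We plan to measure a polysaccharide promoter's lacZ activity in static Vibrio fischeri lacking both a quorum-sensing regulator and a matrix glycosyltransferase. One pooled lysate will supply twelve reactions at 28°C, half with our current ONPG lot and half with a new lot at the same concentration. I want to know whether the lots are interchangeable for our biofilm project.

Your strain has an extra mutation of the sort chosen for easy handling, and those can influence the readout itself. Indeed, without that kind of matrix enzyme, removing a regulator can double promoter activity, although it makes little difference in matrix-producing cells. Your lysate may therefore contain more enzyme than an intact strain would supply.

But all twelve reactions draw on that same lysate. Whatever the mutations did to expression was finished before you added substrate, and it cannot favour either bottle.

If both lots are good, expect equal rates within pipetting error. Run the comparison as planned, with a blank for each lot and readings in the linear range, and accept the new bottle if the ratio of rates falls within your usual tolerance.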